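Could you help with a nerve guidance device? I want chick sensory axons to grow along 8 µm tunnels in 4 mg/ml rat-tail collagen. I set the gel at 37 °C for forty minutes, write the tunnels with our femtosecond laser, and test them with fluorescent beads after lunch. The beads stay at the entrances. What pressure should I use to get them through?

Most people would raise the pressure or suspect clogged beads, but your tunnels have probably closed. The laser opens them with bubbles, and newly set collagen fails to hold the shape when those bubbles collapse. Cast another gel, keep it hydrated for about 24 hours, and only then write. Let the gas disappear, which can take two hours, then check the lumens by confocal reflectance and perfuse 0.5 µm beads before adding neurons. Support for the day's wait is only qualitative, so write a fresh gel alongside to confirm the difference in your device.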